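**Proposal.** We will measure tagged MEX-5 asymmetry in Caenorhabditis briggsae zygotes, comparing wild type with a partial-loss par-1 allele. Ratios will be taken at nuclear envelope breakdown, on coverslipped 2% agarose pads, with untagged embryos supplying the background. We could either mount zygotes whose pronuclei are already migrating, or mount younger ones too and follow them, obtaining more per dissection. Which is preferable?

**Review.** Unfamiliar autofluorescence is the obvious objection in another species, but the untagged embryos answer it.

The options really differ in whether a mechanical disturbance overlaps with pattern formation. An impaired system can be sensitive to a disturbance that its control shrugs off, conceivably through lost redundancy, so a shared method doesn't guarantee a fair comparison.

The second option flattens embryos while they establish polarity. In C. elegans this can make a weak par-1 mutant variable, although the evidence covers one allele and gives no direction. In C. briggsae I can only suspect it, but you risk crediting the allele with scatter caused by the slide.

Take the first option, so that embryos polarize in the uterus. Stage both genotypes immediately after mounting, before viewing fluorescence. Require that maternal pronuclear migration has begun, not merely that two pronuclei show, and never let younger embryos age into eligibility. To learn whether this species needs the restriction, compare the mean and spread of separate early-mounted and late-mounted groups at envelope breakdown.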